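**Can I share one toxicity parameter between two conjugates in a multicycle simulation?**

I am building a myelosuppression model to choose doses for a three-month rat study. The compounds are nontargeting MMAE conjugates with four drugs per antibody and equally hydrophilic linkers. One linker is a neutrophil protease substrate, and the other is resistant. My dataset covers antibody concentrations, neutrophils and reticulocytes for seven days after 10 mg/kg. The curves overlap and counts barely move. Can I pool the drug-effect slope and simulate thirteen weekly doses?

**Accepted answer**

Hold off on pooling until you have repeat-dose data. Your slope describes the acute response, which seems to be governed mainly by hydrophobicity, so overlap is unsurprising. Susceptibility to cleavage appears to show itself as injury that mounts over weeks. Seven days of observations barely constrain that process. A shared parameter would force equal safety into the forecast and could lead you to overdose the cleavable arm.

Ask for a 29-day bridging experiment:

- Establish that the pair is comparable. You have loading and antibody exposure already. Add nonspecific binding, measured as high-molecular-weight species on size exclusion after fluorescent conjugates spend 96 hours in 37 °C plasma.
- Have five or six rats per arm receive vehicle or 10 mg/kg of either conjugate by vein on days 1, 8, 15 and 22. The repetition matters most, and a larger single dose is no substitute.
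- Obtain predose neutrophils and reticulocytes on days 8 and 22, plus a final set on day 28 or 29. Treat the late between-conjugate contrast as primary.
- Have sternal and femoral marrow graded for myeloid and erythroid cellularity on day 29. Earlier necropsies are dispensable.
- Request unconjugated MMAE concentrations. Cleavage can elevate them at equal antibody exposure, so adjusting that difference away could erase part of the effect you want.

Now test your pooled model by predicting the late counts before refitting. If the cleavable arm falls below both the prediction and its partner, and histology concurs, give it a separate cumulative effect. If the arms remain together, pooling is reasonable over the tested dose and duration. A pronounced early gap means revisiting binding and clearance, and profound depletion in both means repeating at a lower dose.

The distinction between acute and cumulative injury rests on little evidence. Week thirteen will remain an extrapolation, so schedule interim blood counts in the long study to check your forecast.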